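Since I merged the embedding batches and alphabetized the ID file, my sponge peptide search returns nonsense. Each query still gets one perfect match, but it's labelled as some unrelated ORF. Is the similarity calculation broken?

The similarity calculation is probably fine. Alphabetizing the ID file almost certainly broke its correspondence with the embedding rows, so each query finds itself but gets another ORF's name.

To confirm, take one perfect hit's row number and look it up in the original, unsorted IDs, joined in batch merge order. If that gives your query, you only need to relabel:

- Rebuild the ID list from the per-batch lists, in exactly the order you merged the arrays. Watch for batch 10 sorting before batch 2.
- If those lists are gone, recover the order from the input FASTA files, repeating any filtering or length sorting done by the embedding script.
- Check that the ID count equals the row count, then re-embed a few sequences from each batch. Each should match its labelled row with a cosine similarity very close to 1.

If labels are right up to a point and then shift, look for a skipped sequence, a stray header line or a missing or duplicated batch. If you can't recover the order, re-embed from the FASTA.

From now on, save IDs and vectors together, for example in one HDF5 file, and sort only the final results table. Regenerate any hit lists exported since the merge, as their labels will be wrong too.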